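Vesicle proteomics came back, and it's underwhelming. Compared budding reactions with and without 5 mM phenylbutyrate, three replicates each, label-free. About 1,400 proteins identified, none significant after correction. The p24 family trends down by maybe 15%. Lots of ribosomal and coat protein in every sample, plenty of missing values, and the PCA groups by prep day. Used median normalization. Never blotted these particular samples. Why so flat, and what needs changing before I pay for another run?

Most likely, background and prep variation are burying a modest effect. Ribosomes and coat pellet whether or not vesicles form, so they dominate your median normalization and crowd out cargo. The drug may also have done little at 5 mM, especially in a standard acetate buffer, since acetate binds the same Sec24 B site and may compete. Three replicates will rarely detect a 15% change.

First, reanalyse for free. If each day included both conditions, use limma with prep day as a blocking factor. Keep well-observed proteins, avoid imputation, normalize to several B-site-independent cargoes after checking they move together (syntaxin 5, membrin, Erv46 and Rer1 for Sec24D, with Sec22B suiting only Sec24A/B), and test the p24 family as a set. If treatments were prepared on separate days, the comparison can't be rescued.

Next, blot any leftovers and a fresh 0, 5, 10 and 20 mM titration for p24, a control cargo and ribophorin I (calnexin packaging can rise with B-site blockade), including a reaction with dominant-negative Sar1. Use chloride for the reaction (20 mM HEPES pH 7.2, 110 mM KCl, 2 mM MgCl2), final membrane wash, coat stocks and salt matching, with a pair in your old buffer to see whether it matters. Strong p24 in the Sar1 control means membrane contamination is diluting the effect. A clean control with no drug response points to dose or excess coat.

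I wouldn't pay again until blots show a reproducible, selective drop, ideally about twofold. Then float the vesicles through a density gradient, prepare four to six pairs from split membrane batches, include the Sar1 control, and ask for DIA or TMT to reduce missing values. If the effect stays small, targeted measurement of the p24s is better value.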